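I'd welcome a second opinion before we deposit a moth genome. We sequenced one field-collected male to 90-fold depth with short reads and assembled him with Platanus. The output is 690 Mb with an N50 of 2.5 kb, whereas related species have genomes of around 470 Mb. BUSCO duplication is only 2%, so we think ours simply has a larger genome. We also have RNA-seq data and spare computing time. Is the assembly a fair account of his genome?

It may be oversized and incomplete at once. When heterozygosity reaches about 1%, an assembly can disintegrate into redundant fragments, probably separate alleles, and grow by around half while losing genuine sequence. Your BUSCO score cannot rule that out, because broken copies may be classed as fragmented or missing. Here is my plan, in which the third step carries most weight.

1. Fit the k-mer spectrum of the unassembled reads to estimate this moth's haploid size and heterozygosity.

2. Rerun Platanus several ways, including consecutive k-mer step values. Even assemblers designed for heterozygous genomes can fail after a one-unit change. Sum each output at minimum lengths of 200 bp and 1 kb, and be wary of a large gap. Depositing just the longer contigs would only conceal the damage.

3. Align the reads to every candidate, remove duplicates, call variants, and divide the SNP count by sequence length. Reads that find their own allele show no variant, so an inflated candidate looks too homozygous and thinly covered. Favour a contiguous one near both k-mer estimates.

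4. If a trusted assembly of your species becomes available, align to it and compute the expanded fraction as [A − R(1 − m)]/A. Here A is your length, R is its length, and m is the fraction of it you lack.

5. Annotate the candidates and tally models supported by neither RNA-seq nor proteins. Shattering can multiply these severalfold.

6. For families you care about, compare length, depth, and heterozygosity with your best candidate. Use 98% identity, count each reference base once, and loosen to about 80% to find merged paralogs. More length with less depth and heterozygosity suggests expansion, and the reverse suggests collapse. Low depth with high heterozygosity can mean both, so examine the repeats.

7. Test for functional enrichment between candidates, all cut at 1 kb, with false-discovery correction. Anything significant is an artifact, and even contiguous assemblies of the right size can have them.

Evidence for these rough sizes is limited, so let your reruns show which settings fail.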